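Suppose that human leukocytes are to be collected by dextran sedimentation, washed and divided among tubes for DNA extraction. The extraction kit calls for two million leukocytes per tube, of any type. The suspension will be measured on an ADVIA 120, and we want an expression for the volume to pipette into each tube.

Begin with how the report is built. The instrument detects cells and sorts them into classes, using peroxidase signal to divide neutrophils from monocytes. Let the true concentrations be N for neutrophils, M for monocytes and R for all remaining leukocytes.

Following dextran or Histopaque isolation, the neutrophil signal drops, and an uncertain fraction f lands in the monocyte gate. The reported neutrophil concentration is then N − fN, and the reported monocyte concentration is M + fN. Anyone who needs those two quantities separately is misled by the printout.

The kit, however, asks for leukocytes of any type. Adding the reported classes gives

T = (N − fN) + (M + fN) + R = N + M + R.

The unknown fraction cancels, whatever its value and whatever weakened the signal. The reported total T is therefore the quantity required, and a microscope differential would add nothing to the calculation.

With T in cells per millilitre, the volume in millilitres is 2,000,000 divided by T. Mix the suspension, read the total as usual and dispense that volume.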